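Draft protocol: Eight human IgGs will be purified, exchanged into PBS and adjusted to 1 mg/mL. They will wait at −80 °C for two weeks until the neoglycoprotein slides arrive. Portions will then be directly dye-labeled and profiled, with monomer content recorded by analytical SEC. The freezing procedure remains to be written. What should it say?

Comments: This draft puts a physical stress between making a protein and asking what it recognizes. Such stress can add binding, probably through partial unfolding or aggregation. Here the freezer could give an antibody apparent glycan targets that it never had. IgG frozen in buffer alone can produce convincingly selective false signals despite normal SEC, so protect it and assess it on the slide.

1. Measure concentration and keep an unfrozen portion for reference.
2. Before freezing, mix four volumes of antibody with one of 1 M trehalose, giving 0.2 M, and correct for dilution. BSA at 1% also protects, but would interfere with labeling.
3. Freeze 20 µL aliquots quickly, and thaw each once in water.
4. Process a control antibody against a known protein identically.
5. Distrust hits shared with that control or confined to artifact-prone spots, such as dinitrophenylated BSA and the Kdo trisaccharide.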